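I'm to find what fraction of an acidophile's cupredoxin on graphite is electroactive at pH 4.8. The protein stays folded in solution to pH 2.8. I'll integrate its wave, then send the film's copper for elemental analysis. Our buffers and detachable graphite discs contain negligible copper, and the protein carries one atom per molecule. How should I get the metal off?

Background copper would be the usual worry, but neither buffers nor discs supply enough to count.

The obvious extractant is acid, which means acidifying a protein held against a solid. That can end its activity permanently, even at a pH it tolerates when dissolved, probably because the surface distorts it. This cupredoxin's wave could vanish, and any later scan would undercount the protein originally active.

For that to mislead me, though, I'd have to need activity afterwards. My peak area will already be recorded, and elemental analysis counts copper whatever has happened to the fold.

So I'll finish the voltammetry at pH 4.8, extract the disc in trace-metal nitric acid, and submit the extract with the ordinary blank. Moles of electrons divided by moles of copper gives my fraction.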